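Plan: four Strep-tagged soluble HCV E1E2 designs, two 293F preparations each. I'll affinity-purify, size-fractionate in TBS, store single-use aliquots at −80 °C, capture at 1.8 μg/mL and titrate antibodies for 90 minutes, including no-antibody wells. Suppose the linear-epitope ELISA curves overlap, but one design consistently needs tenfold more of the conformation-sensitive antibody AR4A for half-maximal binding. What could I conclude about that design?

Overlapping linear-epitope curves indicate that the wells hold comparable amounts of accessible antigen, so poor capture or a concentration error is an unlikely explanation. The no-antibody wells cover background from the detection reagents. AR4A requires E2 in the conformation it adopts when properly assembled with E1, so a selective loss of binding points to a difference in that structure. A tenfold shift in two independent preparations is well beyond ordinary ELISA scatter, which is roughly twofold.

Could freezing have caused the difference? Every design is size-fractionated, stored in the same buffer and thawed only once, which is routine treatment that soluble glycoproteins usually tolerate. Any modest damage shared by all four would leave their ranking intact. Also, if a fraction of the molecules lost the epitope, the main effect would be a lower plateau, since the surviving molecules would still bind with their usual affinity. To move the midpoint tenfold, one thaw would have to alter most of the molecules of one design, in both preparations, while sparing the other three. Nothing here suggests that, and handling is not a persuasive explanation.

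The half-maximal concentration after a 90-minute incubation measures apparent binding strength, so the result should be reported as an EC50 ratio, with the values for each preparation and the fitted plateaus. It does not mean that only a tenth of the protein is folded, and AR4A alone does not distinguish a local change around its epitope from a broader change in assembly.

The conclusion is that this design presents the native, E1E2-dependent AR4A epitope less well than the other three, with about tenfold weaker apparent binding at comparable antigen loading. By this measure, it is the poorest mimic of the native heterodimer.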